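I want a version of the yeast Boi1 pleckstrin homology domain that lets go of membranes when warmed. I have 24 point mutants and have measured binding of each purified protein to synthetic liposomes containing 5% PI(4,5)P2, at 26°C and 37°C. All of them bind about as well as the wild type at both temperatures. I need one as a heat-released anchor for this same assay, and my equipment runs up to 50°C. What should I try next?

Most people would raise the temperature next, and that is the right move here.

Going hotter can mislead in growth screens, because living cells respond to heat. Some boi1 mutants in yeast lacking BOI2 fail at 35°C yet grow at 37°C, possibly because the cells raise their PI(4,5)P2 and so support a weakened domain. You are using purified protein and liposomes of fixed composition. Nothing in the tube can make more lipid or mount a stress response, so you have no such reason to go back and search below 37°C.

Measure binding at 40°C, 43°C, 46°C and 49°C, keeping the buffer, liposome batch and incubation time constant. Include the wild type at each step, along with samples without liposomes, since aggregated protein can be mistaken for bound protein. Choose the mutant that binds well at 26°C and releases at the lowest temperature while staying soluble. If you need to reuse the anchor, cool it and check that it binds again. If no mutant differs from the wild type, make more variants.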